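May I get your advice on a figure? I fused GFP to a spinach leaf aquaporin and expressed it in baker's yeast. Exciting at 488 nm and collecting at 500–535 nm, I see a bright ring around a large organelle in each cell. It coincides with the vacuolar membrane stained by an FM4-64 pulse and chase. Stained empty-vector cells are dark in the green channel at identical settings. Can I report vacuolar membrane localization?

Yes, you can. Green rings need lifetime or spectral verification when they surround chloroplasts, whose autofluorescence can imitate a labeled envelope at these settings. Your protein comes from a leaf, but you imaged it in yeast, which has no chloroplasts, so that source of false rings is absent.

The usual evidence of marker overlap and a dark control is appropriate here. Show the green, FM4-64 and merged images beside the empty-vector cells, all with matching display settings, and state that the fusion localizes to the vacuolar membrane in yeast.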